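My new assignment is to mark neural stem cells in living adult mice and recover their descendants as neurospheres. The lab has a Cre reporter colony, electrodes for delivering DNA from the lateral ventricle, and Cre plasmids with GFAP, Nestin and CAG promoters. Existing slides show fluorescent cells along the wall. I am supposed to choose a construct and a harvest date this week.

I need to settle delivery first. Ventricular electroporation mostly reaches the ependymal layer, so I expect virtually no labeled spheres with any of these promoters, even after eight weeks. Fluorescent clusters may appear, but they stop at 5-10 cells and fade away.

I'll request GFAP-CreERT2 reporter animals and induce with tamoxifen, which does reach sphere-forming cells. Since the evidence against electroporation is narrow, I can check about three mice each way, verifying delivery in parallel sections. Only spheres that meet my preset size and regrow after passage will count.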